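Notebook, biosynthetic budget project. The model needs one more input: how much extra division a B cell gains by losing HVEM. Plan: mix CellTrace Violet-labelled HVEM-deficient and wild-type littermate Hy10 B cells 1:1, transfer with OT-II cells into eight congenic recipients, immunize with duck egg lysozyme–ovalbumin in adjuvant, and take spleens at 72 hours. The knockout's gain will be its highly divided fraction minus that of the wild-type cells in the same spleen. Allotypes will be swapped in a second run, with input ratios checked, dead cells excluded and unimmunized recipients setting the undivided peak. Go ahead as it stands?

Will the dye last? Allowing about a day before the first division and seven to ten hours for each subsequent one, I expect the leading cells to reach five to seven divisions by 72 hours. That approaches the limit of CellTrace Violet, but most cells should remain in countable peaks. Rejection has little time to act in three days, and the swap covers any other allotype effect.

The units need more thought. A budget needs divisions, and a fraction beyond a gate depends on where the population sits. With a spread of about one generation, a half-division shift moves roughly twenty percent of cells across a central gate, but only about five percent across one far out in the tail. I can fix that from the same data by dividing each peak's count by two raised to its generation number, then calculating mean divisions per recovered precursor.

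What I cannot fix afterwards is the baseline. HVEM engages BTLA on helper T cells and restrains the help they deliver, and both genotypes will be courting the same OT-II cells. If help is limiting, the knockout may take some that its neighbours would have received. Suppose wild-type cells average three divisions among themselves, but 2.75 beside knockouts that reach 3.25. I would record half a division gained when the true increase was a quarter. That twofold error would enter the model as extra biosynthesis, and neither eight recipients nor an allotype swap would expose it. Help may be plentiful enough this early to spare the neighbours, but mixed spleens alone cannot tell me.

I am fairly confident the present design would show which genotype wins, but displacement is too plausible for me to trust the magnitude. I will go ahead with a parallel group receiving two allotype-marked wild-type populations, keeping total B cells, OT-II cells and antigen identical. The model will get the knockout's mean division number minus that of the matching allotype in those recipients.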